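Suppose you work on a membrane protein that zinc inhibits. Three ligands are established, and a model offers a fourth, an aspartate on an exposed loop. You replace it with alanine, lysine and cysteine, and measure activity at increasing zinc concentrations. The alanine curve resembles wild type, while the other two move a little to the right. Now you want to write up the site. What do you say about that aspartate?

The telling detail is the unchanged alanine curve. You removed the carboxylate, and zinc worked just as well. It is tempting to let the other two mutants outvote that result, but each adds something new. Lysine brings a charge that can act at a distance, and cysteine brings a sulfur that can make its own zinc contact. Either can shift an IC50 severalfold at a position that probably never touched the metal.

So write that the side chain is unnecessary for inhibition and that the contact is in doubt. Stop short of excluding it, because some sites survive losing a ligand.

Then do three things. First, question the loop, inspecting it in models of different conformations. Second, mutate other candidates to alanine, confirm surface expression and activity, and titrate from submicromolar to millimolar zinc. Include wild type and, to reveal background inhibition, a mutant missing an essential ligand. Third, seek a zinc-bound structure.

Laboratories have had mixed results here, so check your own case by measuring how far each candidate lies from the metal.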